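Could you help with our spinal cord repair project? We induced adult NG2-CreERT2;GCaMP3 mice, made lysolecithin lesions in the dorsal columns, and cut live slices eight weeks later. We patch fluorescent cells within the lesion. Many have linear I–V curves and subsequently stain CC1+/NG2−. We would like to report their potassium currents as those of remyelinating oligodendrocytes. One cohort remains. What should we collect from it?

Collect evidence that the recorded cells make sheaths. GCaMP3 dims as oligodendrocytes mature in this line, so choosing visible cells probably gives you differentiating ones, even in a well-repaired lesion. Those already have the currents and markers you describe.

Fill every cell with biocytin and add myelin basic protein (MBP) to your staining, using 1% Triton and four nights in primary antibody. Trace branches in confocal planes about 0.3 µm apart, since projections confuse nearby myelin with the fill. Trust a negative only if myelin stains at that depth.

Reserve "remyelinating" for cells continuous with MBP+ sheaths. Ramified, MBP-negative cells with your profile are premyelinating. Report your existing recordings as "differentiating (putatively premyelinating) oligodendrocytes," and state that live fluorescence guided selection.

The dimming is only qualitatively described and may differ in spinal lesions. Check by amplifying fixed sections with anti-GFP and looking for sheath-bearing cells that were previously invisible. To record that population, use a reporter you have confirmed stays bright after myelination.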